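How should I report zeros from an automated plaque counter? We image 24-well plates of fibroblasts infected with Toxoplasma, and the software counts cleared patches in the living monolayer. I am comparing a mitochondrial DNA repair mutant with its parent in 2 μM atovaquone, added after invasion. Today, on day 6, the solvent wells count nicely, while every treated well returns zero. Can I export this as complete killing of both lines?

Reporting complete killing could label a tolerant mutant as sensitive. Your software detects clearing, and parasites with faulty mitochondrial DNA repair can survive atovaquone while growing too slowly to clear anything by day 6.

Record the solvent counts now, before those plaques merge, and return the treated plates to the incubator with the drug still on. Set one aside for inspection at high magnification. Clusters of healthy vacuoles in an intact monolayer are survivors that need more time.

Leave the other plates undisturbed until about day 12, then fix both lines together with methanol and stain with crystal violet. Check the software against a stereomicroscope count, since its size filter may reject small plaques. For each line, percent survival is 100 × treated plaques / solvent plaques. Report both scoring days.

Plaques that appear only late suggest tolerance, although they could reflect either slow replication or regrowth as the drug decays. The timing rests on one mutant lineage, so let your inspection plate confirm when the clusters become countable.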